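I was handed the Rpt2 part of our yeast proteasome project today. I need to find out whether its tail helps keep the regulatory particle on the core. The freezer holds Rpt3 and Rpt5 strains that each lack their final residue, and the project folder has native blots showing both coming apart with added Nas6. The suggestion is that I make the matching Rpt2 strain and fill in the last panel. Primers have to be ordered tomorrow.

A quick matching panel would wrongly suggest that the Rpt2 tail does nothing. One missing residue suffices for our two existing strains, but Rpt2 becomes detectably sensitive to Nas6 only without its whole HbYX motif. I will therefore order primers that remove the last three residues. I need not worry about material, since that strain is viable and makes enough 26S. Then I will repeat the Nas6 titration beside wild type, watching for doubly capped particles to give way to free regulatory particle. I should expect a subtler shift than in the other panels.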